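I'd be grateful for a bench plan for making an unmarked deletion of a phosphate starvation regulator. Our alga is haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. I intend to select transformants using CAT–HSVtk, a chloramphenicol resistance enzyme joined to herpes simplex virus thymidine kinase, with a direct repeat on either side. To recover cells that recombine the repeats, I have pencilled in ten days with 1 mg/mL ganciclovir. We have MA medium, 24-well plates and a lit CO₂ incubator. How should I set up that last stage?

Change the drug and book more time. Ha1 cells with CAT–HSVtk keep growing in ganciclovir, only a little more slowly, even at twice your proposed dose. Your wells would fill with cells that still have the marker. Whether the host, the fusion or the culture conditions are to blame is unresolved.

Use 5-fluoro-2′-deoxyuridine (5-FdU), which at 10 µg/mL kills most marker-bearing Ha1 cells within seven days while wild type survives.

1. Prepare MA medium at pH 2.0 with 10 µg/mL 5-FdU and no chloramphenicol.
2. Inoculate 1 mL per well at an optical density of 0.2 at 750 nm.
3. Leave the plate unshaken at 42 °C in 2% CO₂, under continuous light at 30 µmol photons m⁻² s⁻¹.
4. Allow about three weeks for marker-free cells to grow out. Wells that look dead on day ten should stay in the incubator.
5. Isolate clones and run PCR across the regulator locus, since surviving the drug does not prove excision.

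Begin your phosphate experiments with a clone that gives the marker-free product.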